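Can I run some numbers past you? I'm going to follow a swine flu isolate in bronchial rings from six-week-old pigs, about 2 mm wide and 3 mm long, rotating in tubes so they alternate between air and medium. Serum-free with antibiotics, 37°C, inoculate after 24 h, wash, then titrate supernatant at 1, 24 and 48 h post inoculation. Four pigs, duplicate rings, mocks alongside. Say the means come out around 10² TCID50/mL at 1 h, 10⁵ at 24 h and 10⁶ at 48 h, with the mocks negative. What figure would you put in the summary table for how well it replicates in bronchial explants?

Virus in the final sample can come from the inoculum or from infected tissue. Some inoculum will survive washing and detach later, but the 1 h reading is only 10² TCID50/mL. Delayed release would have to exceed that ten-thousandfold, despite decay at 37°C, and keep raising the titre through the second day. That is implausible.

New virus must then become infectious and reach the medium. Airway epithelium supplies proteases that activate haemagglutinin, serum inhibitors are absent, and rotation rinses the short rings. Some progeny will remain in cells or mucus, decay, or leave with the 24 h sample. These losses make the titre an underestimate of total production, but they are normal for a supernatant measurement and cannot create the rise.

The rings also expose cut and outer surfaces that an intact airway would hide. Those would have to supply most of the virus to mislead, which is unlikely because cartilage and connective tissue support influenza poorly compared with the epithelium.

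The table should report about 10⁶ TCID50/mL at 48 h, a rise of about 4 log10 over the 1 h baseline, indicating efficient productive replication. Duplicate rings should be averaged on the log scale, with the mean and spread given for four pigs. The value is the highest observed titre, since the true peak could fall later.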